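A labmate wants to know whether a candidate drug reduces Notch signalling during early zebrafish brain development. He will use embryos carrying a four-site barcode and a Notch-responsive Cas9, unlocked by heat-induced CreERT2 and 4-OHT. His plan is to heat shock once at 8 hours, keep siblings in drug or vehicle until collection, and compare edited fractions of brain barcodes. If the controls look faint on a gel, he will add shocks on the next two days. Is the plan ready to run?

The comparison is sensible, but the induction needs replacing. In this recorder, one shock edits only about a fifth of mappable brain barcodes, even among fish selected for the Cas9 marker. Most vehicle barcodes would already be unedited, leaving little room to see a reduction and inviting him to read weak induction as absent signalling. The permanence of Cre excision does not rescue cells in which it never occurred.

His fallback will not do much either, since three widely spaced shocks look barely better on a gel. An early shock followed by closely spaced pulses edits about four-fifths. The editing still depends on signalling, as sustained Notch inhibition suppresses it.

Both arms should go through the same procedure, with candidate drug or vehicle maintained throughout.

1. Heat the embryos for 35 minutes at 37°C at 8 hours post-fertilization.
2. Hold them overnight at 28.5°C in 10 µM 4-OHT.
3. At 24 hours, give each barcode carrier its own PCR tube with 100 µl of 10 µM 4-OHT in embryo medium.
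4. Run 16 thermocycler cycles, each with 25 minutes at 37°C and 45 minutes at 28.5°C, and renew the solution after the fourth.
5. At about two days, when cycling ends, return the embryos to dishes of 10 µM 4-OHT for four hours at 28.5°C.

Ordinarily he would then keep fish expressing the Cas9 marker. Here that marker itself depends on Notch, so he should sample carriers of both transgenes regardless of fluorescence, to avoid discarding the embryos most affected by his drug.

He should expect deletions spanning several sites, with about a fifth of recovered barcodes too short to map. Losing clone detail is acceptable when the readout is simply edited or unedited. Losses during cycling aren't established, so he should log them in each arm from the start. With the full schedule in place of the single shock, he can go ahead.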